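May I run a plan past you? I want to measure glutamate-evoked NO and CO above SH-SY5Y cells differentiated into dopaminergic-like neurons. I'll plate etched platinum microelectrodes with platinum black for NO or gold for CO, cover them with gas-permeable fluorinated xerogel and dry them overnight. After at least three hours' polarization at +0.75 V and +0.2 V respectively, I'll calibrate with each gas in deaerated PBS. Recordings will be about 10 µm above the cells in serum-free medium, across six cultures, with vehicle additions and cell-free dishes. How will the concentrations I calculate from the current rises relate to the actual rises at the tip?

My first thought is that they should match reasonably well. Each electrode's current rises approximately linearly with the local concentration of its gas, so dividing the baseline-subtracted rise by the calibration slope gives the rise at the tip. The long polarization should leave you a settled baseline.

What gives me pause is that these cells may release dopamine when stimulated, and dopamine, ascorbate and urate all oxidize readily on bare metal at +0.75 V, with some oxidation possible even at +0.2 V. Vehicle additions and cell-free dishes wouldn't reveal something released by the cells. But could enough get through? The fluorinated xerogel is hydrophobic and passes small neutral gases readily. At physiological pH, ascorbate and urate are anions and dopamine is mostly a cation, and all are much larger and strongly hydrated. An intact coating should suppress their responses by roughly orders of magnitude. Anything steadily present in the medium goes into the baseline, so an interferent would need a large, glutamate-triggered surge to matter. An SH-SY5Y monolayer has modest dopamine stores, and the small amount released would be diluted before meeting that barrier. I don't see it supplying much of your signal.

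So I'd expect the calculated NO and CO rises to approximate the actual rises about 10 µm above the cells, within ordinary calibration error. Calibrate at your recording temperature, and report them as local increases over baseline.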